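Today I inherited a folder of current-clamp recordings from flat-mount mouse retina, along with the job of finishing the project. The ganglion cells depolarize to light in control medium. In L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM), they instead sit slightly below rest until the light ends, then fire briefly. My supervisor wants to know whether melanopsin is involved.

The usual logic credits melanopsin with whatever survives these drugs, but 40 μM DNQX can leave some OFF input intact. My dip and burst fit dark excitation being withdrawn and restored. I will record fresh cells during long steps, before and after adding 1 μM ACET to block GluK1 kainate receptors. If the dip largely disappears, yet persists in time-matched controls, I will call it OFF leakage. Melanopsin should give slow, ACET-resistant depolarization. Not every lab finds leakage, and population spike recordings can miss it, so I need my own voltage comparison.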